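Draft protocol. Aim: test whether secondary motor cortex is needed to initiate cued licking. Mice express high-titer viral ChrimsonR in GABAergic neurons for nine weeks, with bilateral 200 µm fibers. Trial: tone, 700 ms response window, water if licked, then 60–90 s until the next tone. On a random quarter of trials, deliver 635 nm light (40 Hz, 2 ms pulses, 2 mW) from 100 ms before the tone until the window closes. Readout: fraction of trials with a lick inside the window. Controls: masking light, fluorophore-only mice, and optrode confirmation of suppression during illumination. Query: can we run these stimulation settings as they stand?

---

I would start with heating. Pulses of 2 ms at 40 Hz give an 8 percent duty cycle, so 2 mW averages just 0.16 mW per fiber, delivered for under a second at a wavelength tissue absorbs weakly. That is negligible. Mice can see red light escaping through the brain, but your masking light and fluorophore-only animals address that.

Next is whether such brief pulses can hold the cortex down. ChrimsonR closes slowly enough for each pulse to outlast the light, and the resulting synaptic inhibition should bridge much of the 25 ms cycle. The irradiance at the tip is about 64 mW per square millimeter, which is ample. Some desensitization could occur during the train, but your optrode recordings will show directly whether suppression lasts through the window. Starting 100 ms early leaves enough time for inhibition to take hold before the tone.

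Rebound firing at light offset could trigger licks, which would matter if you scored beyond the illumination. Here the light ends as the window closes, so those licks fall outside the readout. Carryover from opsin desensitization or shifted ion gradients also seems unlikely, given 800 ms trains, at least a minute between tones, and light on only a quarter of trials.

Nine weeks of high-titer expression raises some possibility of altered interneuron health. However, your main comparison is between interleaved trials in the same animal, so a chronic change would affect both trial types, and the recordings will establish that the cells still deliver inhibition.

None of these concerns survives as a reason to change the protocol. I am fairly confident you can run the stimulation settings as they stand, with the controls already planned.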